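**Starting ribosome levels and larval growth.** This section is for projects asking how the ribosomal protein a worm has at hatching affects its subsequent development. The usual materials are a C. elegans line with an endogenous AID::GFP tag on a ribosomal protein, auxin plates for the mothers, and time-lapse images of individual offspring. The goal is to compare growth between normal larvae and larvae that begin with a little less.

1. Settle the TIR1 driver first, and use sun-1p, which covers the germline and early embryo. Dose cannot be relied on to rescue a poor choice: gld-1p can leave hatchlings unaffected at 1 mM. The eft-3p driver also targets maternal soma.
2. Make driver and tag homozygous so that every embryo inherits both.
3. Transfer previously unexposed L4 mothers to 250 µM IAA for 24 hours at 25°C. Keep untreated siblings as controls, because the tag slightly reduces size.
4. Load 1.5- to 2-fold embryos into food-rich chambers without auxin, so that larvae can recover. Image every 10 minutes.
5. Calculate background-subtracted fluorescence per area at hatching, relative to controls. Titrate toward a 10-15% decrease, which is enough to slow growth. If high doses do nothing, revisit step 1.
6. Fit log volume against time over hours 2.5-6, because the effect largely fades within L1.
7. Verify depletion for every new target, as this guidance comes from RPS-26 alone. Report the outcome as an effect of hatching with less protein, since embryonic degradation may contribute.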